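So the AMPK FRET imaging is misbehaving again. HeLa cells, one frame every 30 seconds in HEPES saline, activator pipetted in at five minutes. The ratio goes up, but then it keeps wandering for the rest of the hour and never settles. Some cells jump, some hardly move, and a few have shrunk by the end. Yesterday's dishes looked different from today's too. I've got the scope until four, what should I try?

My best bet is evaporation, especially if the dish is open and heated. Concentrating saline shrinks cells and activates AMPK, so the ratio never settles.

Run a vehicle-only dish for 30 minutes exactly as before, weighing it before and after (1 mg is 1 µL), then look at an unexposed field. Losing more than a few percent of the volume points to evaporation, while changes confined to the imaged field point to light damage. If vehicle stays flat, suspect mixing or too much drug.

Then work through these in order:

1. Limit evaporation and thermal drift. Use 2 to 3 mL per 35 mm dish, keep it covered, allow 15 to 20 minutes on the stage, and turn on focus lock.
2. Improve the mixing, since a small bolus hits cells unevenly. Withdraw half the bath, mix the drug into it, and return it gently while still warm. Aim for 0.1% DMSO or less.
3. Cut the light. Image once a minute with 2 × 2 binning and half the exposure. Check both background-subtracted channels, because unequal bleaching moves the ratio.
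4. Standardize the dishes. Include 5 to 10 mM glucose, and match confluence, time since transfection and time out of serum. Analyze only moderately bright cells.

The activator matters too. HeLa cells lack LKB1 and rely on CaMKK2, so AICAR and metformin work poorly, and some variation between cells is normal even with direct activators. Try 991 at 5 to 10 µM or MK-8722 at about 1 µM if you have either.

Before four, aim for one vehicle and two treated dishes with the fixes, recording ten minutes of baseline and 30 minutes of response. Finish each with 1 µM ionomycin to see whether the quiet cells can respond. If drift persists, layer mineral oil over a vehicle dish to rule out evaporation (it can absorb hydrophobic drugs), and next time bring the sensor's nonphosphorylatable mutant to expose optical artifacts.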